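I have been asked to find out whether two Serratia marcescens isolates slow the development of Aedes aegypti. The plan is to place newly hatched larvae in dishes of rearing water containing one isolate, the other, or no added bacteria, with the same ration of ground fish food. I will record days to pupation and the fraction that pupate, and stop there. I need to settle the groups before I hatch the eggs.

Serratia taken by mouth in Aedes makes me think about drinking water. Adult females given a dense suspension in sugar survive longer when they have water on the side, and some strains allow a much bigger gain than others. If I were comparing adult survival that way, I would run every treatment with and without water and report both.

My animals are larvae, though, and I stop at pupation. They spend the whole assay submerged in the suspension. There is no second drink to offer, and pouring in clean water would only lower the concentration. The ordinary design answers the question, so these are my steps.

First, I will hatch one batch of eggs over a short window, so that differences in age do not pass for differences in development.

Second, I will wash both cultures, resuspend them in rearing water at the same density, and plate samples to check the starting live counts. Washing matters because leftover broth would add nutrients to the dishes.

Third, I will assign equal numbers of larvae at random to several dishes per treatment. Volume and food must match, because crowding and nutrition strongly affect time to pupation. This is where most of my care should go.

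Fourth, I will hold all the dishes at one temperature and light cycle, shuffle their positions, and replace evaporated liquid up to a marked line.

Fifth, I will count and remove pupae and dead larvae at the same hour each day, until no larvae remain.

Finally, I will compare time to pupation and the fraction pupating, treating the dish as the replicate. I need both measures, because an isolate that killed the slowest larvae could appear to speed up development.

I will hatch enough eggs for three treatments and run the assay as proposed.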